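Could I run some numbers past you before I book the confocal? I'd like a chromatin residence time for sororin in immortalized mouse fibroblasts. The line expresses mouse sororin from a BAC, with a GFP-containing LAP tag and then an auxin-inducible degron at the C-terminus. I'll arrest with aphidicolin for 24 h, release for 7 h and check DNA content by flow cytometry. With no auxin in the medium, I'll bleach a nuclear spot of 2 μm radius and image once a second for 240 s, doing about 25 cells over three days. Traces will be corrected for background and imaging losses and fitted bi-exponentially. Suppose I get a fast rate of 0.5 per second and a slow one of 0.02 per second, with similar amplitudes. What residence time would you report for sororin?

The two rates correspond to time constants of 2 s and 50 s. The fast one is only just sampled at one frame per second and probably mixes diffusion with brief contacts, so I wouldn't interpret it as specific binding. Free diffusion across a 2 μm radius should take roughly a second or less, which is far too quick to explain the slow phase. That rate can therefore be read as an off-rate. Your 240 s recording covers nearly five time constants, enough to define the plateau, and 7 h after release the cells should be in late S or G2, when sororin binds cohesin.

I do wonder about the tag, since sororin is small and its C-terminus matters for cohesion. But a fusion that couldn't engage chromatin should recover almost entirely in the fast phase, whereas half of yours is slow. That doesn't prove it supports cohesion, but it argues against the failure that would spoil a binding measurement. BAC expression should also keep levels near normal, and without auxin the degron should cause little turnover over four minutes. I see no reason to adjust the number.

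I'd report a mean chromatin residence time of about 50 s for sororin-LAP-AID, equivalent to a half-time of about 35 s, with roughly half the recovering protein in that bound pool. Give it with the spread across cells and days.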